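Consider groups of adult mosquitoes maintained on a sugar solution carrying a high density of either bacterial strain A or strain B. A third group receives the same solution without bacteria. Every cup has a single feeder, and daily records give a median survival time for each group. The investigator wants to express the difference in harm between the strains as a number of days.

Let W(A) be median survival on strain A when clean water is available, and N(A) the median when the suspension is the only drink. Define the water effect as E(A) = W(A) − N(A), and likewise for B.

A single-feeder experiment observes only N = W − E. Its strain difference is therefore:

N(B) − N(A) = [W(B) − W(A)] − [E(B) − E(A)].

This equals the difference among watered mosquitoes only if the two effects match. They need not. If B is attenuated, its effect can exceed A's by a week or more, shrinking the observed gap by that amount. This magnitude is tentative and is not established at low doses.

The control cannot supply either effect, since uncontaminated sugar already provides water. It follows that W must be measured directly:

1. Divide one cohort so that each treatment has cups with a separate, permanent sterile-water feeder and cups without.
2. Calculate each E, and test the strain-by-water interaction, allowing for cup and any repeated cohorts.
3. Compare gut counts, because E can also include reduced intake or clearance.

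Report both gaps. If only one is affordable, measure the gap with water.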